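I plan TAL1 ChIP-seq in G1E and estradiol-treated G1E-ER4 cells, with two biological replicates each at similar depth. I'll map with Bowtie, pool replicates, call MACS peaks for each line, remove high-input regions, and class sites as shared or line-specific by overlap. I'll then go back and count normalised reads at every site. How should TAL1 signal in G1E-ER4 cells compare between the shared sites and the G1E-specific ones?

I'll begin with how the classes are made. A shared site has passed the peak threshold in both lines, whereas a G1E-specific site has failed it in G1E-ER4. Counting the same G1E-ER4 reads afterwards should therefore give lower values at the specific sites, partly by construction. Biology points the same way, because restoring GATA1 activity represses GATA2 and redistributes TAL1, which leaves some sites and persists at others.

Could a difference in ChIP efficiency upset this? Similar depth doesn't guarantee similar enrichment, and normalising to total reads won't cancel that difference between lines. A poorer G1E-ER4 ChIP would push more weak sites into the G1E-specific class. However, the two sets I'm comparing are measured in the same G1E-ER4 libraries, so the overall scaling factor really does cancel. Efficiency could change the class sizes and the gap, but shouldn't reverse the order.

I also wonder about treating a missing peak as missing binding. MACS imposes a cutoff on a continuous signal, so some specific sites will be near misses, and TAL1-bound regions tend to be open chromatin with somewhat elevated background. That should leave residual signal. To erase the difference, though, most calls would have to depend on local background rather than read count, which is unlikely once high-input regions are removed and equal-width windows are used.

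So I expect TAL1 signal in G1E-ER4 to be clearly higher at shared sites than at G1E-specific ones, roughly severalfold in the median. The specific sites should range from background to modest enrichment, overlapping the weakest shared sites. I'd describe them as having low or undetected occupancy in G1E-ER4. Since the contrast partly follows from the classification, I'd base any claim of loss at individual sites on a direct comparison of the two lines using the unpooled replicates.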